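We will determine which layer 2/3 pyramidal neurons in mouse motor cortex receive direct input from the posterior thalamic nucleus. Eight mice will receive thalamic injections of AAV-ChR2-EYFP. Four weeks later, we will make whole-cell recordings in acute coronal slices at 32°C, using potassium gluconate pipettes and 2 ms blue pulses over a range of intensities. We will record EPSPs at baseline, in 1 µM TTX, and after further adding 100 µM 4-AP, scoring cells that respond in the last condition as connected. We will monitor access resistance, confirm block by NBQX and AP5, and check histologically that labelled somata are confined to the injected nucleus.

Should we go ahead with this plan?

A light-evoked EPSP at baseline could come from a thalamic synapse on the recorded neuron or from a neighbouring cortical cell driven to fire. The drug sequence separates these well. TTX removes the action potentials needed for a relay, and 4-AP lets ChR2 depolarise the terminals that express it enough to release transmitter. Seeing the response disappear in TTX before it returns also shows that the block worked.

A response in the final condition could still arise from a light artefact or from ChR2 in the recorded cell, but both would survive NBQX and AP5. A more serious risk is release from the wrong axons, following viral spread into adjacent motor thalamus or retrograde labelling of cortical neurons. Those inputs would have the same pharmacology as the intended ones. The histology addresses this, since either route should leave labelled somata outside the posterior nucleus.

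Silence is less conclusive, because incomplete expression or a cut apical dendrite can make a connected cell look unconnected. The range of light intensities and the access monitoring reduce the chance of missing an input through weak stimulation or a deteriorating recording, although the responding fraction will probably still underestimate true connectivity. Severing the thalamic axons in coronal slices is not an obstacle, as their terminals remain excitable by light. Potassium gluconate suits EPSP recording, and four weeks is normally enough for expression to reach the cortex.

Yes, go ahead as written. The existing controls cover the plausible sources of false positives, and cells that meet the criterion can be scored with good confidence as receiving direct posterior thalamic input.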